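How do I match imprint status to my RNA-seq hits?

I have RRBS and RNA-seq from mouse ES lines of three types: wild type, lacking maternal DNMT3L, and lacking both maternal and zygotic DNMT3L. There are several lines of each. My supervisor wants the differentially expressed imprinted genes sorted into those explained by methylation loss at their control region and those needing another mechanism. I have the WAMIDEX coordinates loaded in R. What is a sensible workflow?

Your sorting depends most on checking where each control region's signal actually lies. Catalogue edges are approximate and RRBS coverage is patchy, so almost all the informative CpGs at a locus can fall between two entries or past an end. A plain overlap could then send you hunting for another mechanism at a gene that simply lost its imprint.

1. Run differential methylation genome-wide before any intersection. Reasonable cutoffs are 20 or more reads in every sample, a difference of at least 25 percentage points, and q ≤ 0.01.

2. Draw each locus with its gaps and 1–2 kb flanks, showing nonsignificant CpGs too. Tally tested and hypomethylated sites inside, between and beside the entries.

3. Look for roughly 50% methylation in wild type and severe loss in the maternal-only mutants. Your combined mutants are a poorer guide, because zygotic DNMT3L loss moderately lowers methylation at many nonimprinted sites.

4. Merge entries at a locus when the CpGs between them show that pattern. Extend an edge to the last CpG of an adjoining run that shows it across replicates. Stop when the pattern or coverage does. Adding a fixed margin everywhere can dilute the signal.

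5. Freeze these boundaries for all lines. Compute 100 × methylated reads / total reads per CpG, and average all sites adequately covered in every sample, regardless of significance.

6. Report each change, with scores and CpG counts before and after. Wild type should stay near 50%, and added sites should resemble those in well-annotated regions.

Now join the scores to your expression results. Label a locus unassessable only if its gaps and flanks also lack usable data, and never infer retention from a shortage of significant sites.

Expect most entries to need no editing. Support for such revisions rests on few loci, and defining and scoring them in the same samples can inflate loss, so verify any that change a gene's category with independent lines or allele-specific reads.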